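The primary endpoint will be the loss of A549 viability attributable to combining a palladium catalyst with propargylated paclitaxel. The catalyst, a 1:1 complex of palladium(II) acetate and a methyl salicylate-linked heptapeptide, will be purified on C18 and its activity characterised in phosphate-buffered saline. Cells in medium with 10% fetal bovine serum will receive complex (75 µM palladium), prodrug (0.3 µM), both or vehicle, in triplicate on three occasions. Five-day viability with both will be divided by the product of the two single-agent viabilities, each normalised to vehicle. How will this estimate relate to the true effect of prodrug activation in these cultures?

Let's follow the palladium first. It passes through C18, where some may be left behind, and then enters medium containing albumin and other sulfur-bearing ligands. These could capture much of it, so activity in buffer may well overstate activity in culture. But our endpoint never uses the buffer rate. If serum slows the catalyst, less paclitaxel forms, and the true effect and our estimate shrink together. Abolishing the effect would take nearly complete inactivation, since we have 250 palladium atoms per prodrug molecule and five days. Releasing just a few percent of the prodrug gives roughly 10 nM paclitaxel, which is around the active range for A549 cells.

Now we follow the prodrug. It can remain intact, bind to protein or plastic, or be uncaged. Any toxicity from intact prodrug, contaminating paclitaxel or uncatalysed release also appears in the prodrug-only wells and is divided out. We slightly overcorrect if the catalyst consumes prodrug that was itself toxic, but that matters only if the prodrug alone lowers viability substantially, which is unlikely for a well-masked compound at 0.3 µM.

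Finally, released paclitaxel reaches the cells and becomes a viability signal. Dividing by the product assumes that the background toxicities act independently. Palladium stress could sensitise cells to paclitaxel or protect them by slowing division, but a large distortion is unlikely if the catalyst-only wells stay near vehicle, and we will see whether they do.

We should therefore expect a fair estimate of the effect of activation in these cultures, with no substantial systematic bias. The ratio is the fraction of viability remaining after activation, so one minus the ratio is the attributable loss. For example, single-agent viabilities of 0.9 each and a combined value of 0.4 give a ratio of about 0.49, or a 51% loss. That figure already includes any inhibition by serum, and it measures biological effect rather than chemical yield.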